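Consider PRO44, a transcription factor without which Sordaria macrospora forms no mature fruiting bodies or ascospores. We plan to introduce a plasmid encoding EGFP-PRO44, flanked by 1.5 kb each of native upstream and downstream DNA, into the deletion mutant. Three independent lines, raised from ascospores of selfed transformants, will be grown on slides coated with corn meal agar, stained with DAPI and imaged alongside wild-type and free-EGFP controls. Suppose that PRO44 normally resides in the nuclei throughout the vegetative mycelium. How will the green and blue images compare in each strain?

DAPI marks nuclear DNA in every strain, while EGFP follows the protein to which it is attached. The native flanking sequences should give roughly normal expression. A tag can disturb folding or targeting, but the way these lines are obtained tests that. The deletion mutant cannot make ascospores, so a transformant that selfs and produces them must have working PRO44, and the fusion is its only source. A seriously misfolded or mistargeted fusion would not have yielded these lines.

All three EGFP-PRO44 lines should therefore show green spots that coincide with the DAPI-stained nuclei throughout the vegetative hyphae, with little green in the cytoplasm. Brightness may vary between lines with integration site and copy number, but the pattern should agree.

The wild type will show blue nuclei with only faint green autofluorescence. Free EGFP will fill the cytoplasm and also enter the nuclei, because it is small enough to pass through nuclear pores, but it will not be concentrated there as the fusion is.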